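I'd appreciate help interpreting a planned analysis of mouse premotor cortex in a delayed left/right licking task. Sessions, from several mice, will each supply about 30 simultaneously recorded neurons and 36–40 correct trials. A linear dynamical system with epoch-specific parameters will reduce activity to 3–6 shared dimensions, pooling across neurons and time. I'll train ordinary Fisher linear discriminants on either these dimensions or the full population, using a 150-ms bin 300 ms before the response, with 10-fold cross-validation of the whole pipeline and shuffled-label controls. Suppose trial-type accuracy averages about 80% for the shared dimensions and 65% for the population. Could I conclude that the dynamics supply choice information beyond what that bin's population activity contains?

The first thing to compare is the number of neurons with the number of trials. Each training fold contains about 32–36 trials, from which the full-population discriminant must estimate two means and a 30 × 30 covariance matrix with 465 distinct entries. With only 30–34 degrees of freedom, that matrix will be nearly singular. Fisher's method inverts it, giving enormous weight to directions whose variance is small by accident. A discriminant in 3–6 dimensions has a far easier estimation problem.

This could readily produce the whole 15-point gap, even if both representations held identical choice information. Cross-validation measures the poor generalization honestly but does not repair it. Shuffled labels should put both decoders near 50%, so they won't reveal the handicap either. Adding mice repeats the same imbalance in every session.

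The latent estimate also draws on other time bins. Any gain from that could be simple averaging of a persistent signal, and if you use a smoother, it could include activity from the lick itself.

I would give the population decoder a fair chance with shrinkage discriminant analysis or ridge logistic regression, tuned within the training folds. Add a static factor analysis or PCA of that same bin with matched dimensionality. Then estimate the latents using only past and present bins, and compare them with a regularized decoder of causally averaged counts. If the single-bin baselines approach 80%, the gap was mainly overfitting. If only averaged counts catch up, temporal integration explains it. An advantage over both would support a useful contribution from the fitted dynamics.

So no, you could not conclude that from 80% versus 65%. You would have shown that the reduced representation decodes better than an unregularized discriminant with barely more trials than neurons.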